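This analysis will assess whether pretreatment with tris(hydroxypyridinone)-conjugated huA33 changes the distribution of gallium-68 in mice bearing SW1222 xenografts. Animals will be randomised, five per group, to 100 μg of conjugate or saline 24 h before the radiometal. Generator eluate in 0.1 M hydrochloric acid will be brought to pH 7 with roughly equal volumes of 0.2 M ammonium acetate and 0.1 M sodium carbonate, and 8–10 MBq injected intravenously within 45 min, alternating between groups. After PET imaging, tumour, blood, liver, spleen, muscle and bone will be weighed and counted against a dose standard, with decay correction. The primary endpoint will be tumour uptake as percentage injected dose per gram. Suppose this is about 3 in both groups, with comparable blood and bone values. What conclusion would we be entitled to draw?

PET and tissue counting detect gallium-68 whatever it is bound to. Without any capture by the conjugate, injected gallium would bind largely to transferrin, linger in blood and accumulate in bone and, modestly, in tumour. About 3% of the dose per gram is plausible for that background, which the saline group measures directly. Substantial capture should increase tumour or blood retention and reduce bone uptake.

One concern is that gallium might hydrolyse while standing at pH 7 and become unavailable to the chelator. To explain the result, most of the dose would have to become persistent colloid. However, 10 MBq is only about 0.1 pmol, giving roughly nanomolar concentrations, and acetate offers some weak complexation. Soluble hydroxo species remain available to transferrin and to this chelator, which works near neutral pH. Some colloid could form on trace impurities, but a dominant fraction would clear rapidly from blood and give conspicuous liver and spleen uptake, both of which are measured. It is an unlikely explanation here.

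A little capture could also be hidden within the background uptake, but anything large enough to be useful for pretargeting should separate the groups.

The justified conclusion is that 100 μg of conjugate given 24 hours earlier did not detectably change tumour, blood or bone uptake, so this regimen shows no useful pretargeting. The tumour signal is best read as ordinary gallium uptake. The result does not establish why, since competition from transferrin, inaccessible conjugate and chelator occupied by other metals would all look alike.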